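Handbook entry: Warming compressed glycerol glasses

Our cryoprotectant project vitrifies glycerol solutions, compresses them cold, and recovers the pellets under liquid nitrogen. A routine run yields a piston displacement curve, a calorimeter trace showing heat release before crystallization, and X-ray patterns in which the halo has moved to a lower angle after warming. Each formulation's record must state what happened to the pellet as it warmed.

Resemblance to pure water is not enough to enter "polyamorphic transition." A glycerol-dominated glass can give all these signals simply by becoming mobile and relaxing. Step 4 matters most in separating the two.

1. Prepare several concentrations, including pure water and a concentrated reference, so that you have an example of each behavior.

2. Pressure-anneal the pellets to expose the dense state's glass transition. As a starting recipe, warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. Confirm that they remain amorphous.

3. Scan just beyond the first exotherm, stopping before crystallization. Hold near 128 K for 30 minutes, cool, and rescan. The hold brings out the easily missed low-density glass transition.

4. Magnify and overlay both scans. Two distinct glass transitions, with the lower one in the dense state, support polyamorphism. One large transition shared by both scans and resembling the concentrated reference indicates relaxation. Never judge from the rescan alone, because a sample that truly transformed can also show a large step there.

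5. Repeat at heating rates q of 10–50 K/min and fit ln q = constant − E/(R·Tg), where Tg is the onset and R is the gas constant. The activation energy E adds evidence, being roughly 20–40 kJ/mol for water-like glasses and 60–90 kJ/mol for solute-dominated ones.

6. Record diffraction about every 2 K. A jump with coexisting halos supports a transition, while drift over about 10 K favors relaxation. Broad overlapping halos can imitate drift, so calorimetry must agree.

7. For relaxing pellets, enter "relaxes continuously toward its ambient-pressure structure," and do not label the product low-density amorphous ice. Mark assignments based only on end states and an exotherm as provisional.

Expect the changeover at very roughly 10–15 mol % glycerol. Findings vary between laboratories, so check where your own series loses its lower transition.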